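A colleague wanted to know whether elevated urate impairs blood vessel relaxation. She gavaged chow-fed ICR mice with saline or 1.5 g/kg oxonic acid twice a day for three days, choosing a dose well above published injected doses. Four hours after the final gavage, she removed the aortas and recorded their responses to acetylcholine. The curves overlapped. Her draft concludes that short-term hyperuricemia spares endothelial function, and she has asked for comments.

The conclusion requires evidence that these mice were hyperuricemic. With this strain, diet and oral schedule, plasma urate can be indistinguishable from control at four hours. Exceeding an injected dose does not guarantee full uricase inhibition. For now, she can say only that oxonic acid did not detectably alter relaxation.

Before repeating the work, she should measure urate at about one, two, four and eight hours in pilot groups receiving saline, inhibitor, inosine at 1.5 g/kg per dose, or both compounds. This check matters because published support is slim and differs from lab to lab. Even the combination may reach only about 120 µM, too low to represent human hyperuricemia.

If urate rises, she should compare vessels from the combination group with those from the inhibitor group, using inosine alone to detect precursor effects. Any claim about urate within the vessel wall also needs a tissue measurement.

Alternatively, she could pilot oral potassium oxonate alone at 250 mg/kg daily for seven days. This can elevate urate in Kunming mice, but the accompanying kidney injury could itself affect vessels and must be assessed.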